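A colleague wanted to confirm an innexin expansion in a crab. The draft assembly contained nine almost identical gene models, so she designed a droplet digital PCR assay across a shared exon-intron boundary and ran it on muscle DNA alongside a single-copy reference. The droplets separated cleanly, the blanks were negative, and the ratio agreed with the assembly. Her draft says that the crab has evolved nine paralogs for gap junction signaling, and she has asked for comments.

Identify the whole repeated unit around the amplicon, and compare its copy number with the innexin's, before calling these paralogs. Digital PCR counts a target wherever it sits. A large endogenous DNA virus with one intron-containing innexin, integrated nine times, would give the same ratio. The assay argues against assembly duplicates but leaves the origin of the copies open.

Align the nine loci outward from the gene. If they share neighboring genes too, collect genomic BLASTN matches and extend a consensus until both ends appear, ideally with three loci supporting each stretch. Use profile searches to look for viral polymerase, capsid and envelope genes, which may be very divergent.

Then divide the nonoverlapping assembly length matching the consensus by the length of the consensus. Nine complete insertions should also leave about eighteen junctions with host DNA. If a viral polymerase turns up, a droplet assay for it offers another count.

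Report innexins confirmed inside a viral element as virus-borne, and those on uninformative scraps as unresolved. The paralog interpretation can stand for copies in ordinary crab sequence.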